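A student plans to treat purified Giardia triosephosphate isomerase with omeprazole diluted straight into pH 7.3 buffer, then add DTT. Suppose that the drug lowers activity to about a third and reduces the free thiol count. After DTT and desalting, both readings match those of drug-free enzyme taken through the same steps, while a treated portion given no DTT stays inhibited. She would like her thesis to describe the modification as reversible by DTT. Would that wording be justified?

**1. When does it go wrong to assume that DTT undoes omeprazole's effect?**

The problem is known for the purified C202A variant of this enzyme with millimolar unacidified drug at neutral pH. There, DTT prevents further loss, but neither activity nor free thiols come back. Someone who sees the decline level off can mistake a stopped reaction for a reversed one.

**2. Which fact decides this student's case?**

Both of her readings would return to the drug-free level. Merely stopping the reaction would leave activity at a third and the thiols still blocked. Desalting removes the DTT that would otherwise inflate the thiol count, and the portion without DTT shows that the enzyme does not recover unaided. She would be observing reversal directly, so her conclusion would not depend on whether the drug had ever met acid.

**3. What should she write?**

The ordinary interpretation is correct. She should state her conditions, present both measurements with their controls, and describe the modification as reversible by DTT.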